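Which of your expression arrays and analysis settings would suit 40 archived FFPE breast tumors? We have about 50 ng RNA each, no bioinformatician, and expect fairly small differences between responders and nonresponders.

I'd choose Thermo Fisher's human Clariom S array with the GeneChip WT Pico kit, which accepts small amounts of FFPE RNA and gives manageable gene-level results. Clariom D is worth the extra cost only if you need splicing or noncoding transcripts. Confirm current FFPE input guidance with the supplier or your core facility before ordering.

Measure the RNA by fluorometry and assess DV200, the percentage of fragments over 200 nucleotides, since RIN says little about FFPE material. Samples below about 30% are risky. Use the same input throughout, around 10 to 20 ng, which leaves enough for a repeat, and pilot four to six samples spanning your block ages and quality. Balance responders and nonresponders across every processing batch, and have a pathologist estimate tumor content.

The free Transcriptome Analysis Console needs no programming. Load all the CEL files together, choose gene-level SST-RMA, and inspect the QC metrics and PCA plot before comparing groups. Use the eBayes test, accounting for batch and ER status, plus HER2 if it varies, because subtype can easily masquerade as a response signature. Remove the default twofold filter, which would discard the changes you expect, and use an FDR below 0.05, or 0.10 for candidates you will validate. Bias left after normalization can mimic small changes, so check that most genes follow zero on a plot of log fold change against average log signal. If the cloud tilts or bends, ask your core facility about lowess correction using genes whose ranks stay stable across all arrays.

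Your main limitation is sample size. Even with 20 per group, a gene needs to differ by roughly 1.5 standard deviations to be found reliably in a genome-wide search. Run the free GSEA desktop program with the Hallmark gene sets, since coordinated small shifts may show up when no single gene does. An hour with a statistician beforehand is well spent, and any predictive signature will need an independent cohort.

If the pilot is poor, or established breast cancer pathways are your main interest, use NanoString's nCounter Breast Cancer 360 panel. It tolerates fragmentation and reduces the multiple testing burden, though at 50 ng you should ask about low-input amplification before using any RNA.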